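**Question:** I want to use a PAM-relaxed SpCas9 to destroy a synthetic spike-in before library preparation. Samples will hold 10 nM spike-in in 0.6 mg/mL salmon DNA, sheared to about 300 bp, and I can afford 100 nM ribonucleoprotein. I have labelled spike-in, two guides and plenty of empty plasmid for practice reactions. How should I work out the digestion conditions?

**Best answer:** Your target is a tiny minority among molecules that can all engage the same fixed dose of reagent. Whatever the bystanders occupy is unavailable for the job, and how much they occupy depends on what they are. Chemists meet this when making guanidines from secondary amines: one added base consumes the reactive intermediate, whereas another can be used in large excess without harm.

Your bystander is salmon DNA, so practising in plasmid would make the digestion look too easy, and you could end up sequencing intact spike-in. Weight for weight, sheared genomic DNA inhibits Cas9 much more strongly, probably by trapping it, although why it is worse is unsettled. At your concentrations, plasmid slows a relaxed variant severely, but sheared DNA leaves no detectable cleavage. Switching to wild-type, if your PAM allows it, won't suffice either: it cuts promptly but levels off around a fifth.

Titrate the salmon DNA itself at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, and give plasmid its own series if you use it at all. Premix with labelled spike-in, add enzyme, and sample from seconds to two hours. Record the fraction of total spike-in cut as well as the rate, then dilute your samples to a level where that fraction meets your needs.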